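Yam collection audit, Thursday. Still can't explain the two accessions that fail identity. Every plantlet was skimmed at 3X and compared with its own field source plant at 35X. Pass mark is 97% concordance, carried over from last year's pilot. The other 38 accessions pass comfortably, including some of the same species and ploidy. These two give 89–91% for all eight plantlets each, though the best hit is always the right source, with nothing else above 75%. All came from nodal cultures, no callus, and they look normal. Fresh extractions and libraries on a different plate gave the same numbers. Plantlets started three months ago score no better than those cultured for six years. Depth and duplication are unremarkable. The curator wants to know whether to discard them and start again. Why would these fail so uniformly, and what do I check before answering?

My best bet is that the borrowed 97% mark doesn't fit these two. Some genotypes match even their own DNA poorly at low coverage, while relatives of the same ploidy pass. That would lower every plantlet equally, though I need to confirm it in these yams. Identical scores at three months and six years argue against culture drift, and the repeat rules out a plate problem. I'll tell the curator to keep them.

First I'll make two or three 3X libraries from each source's reference DNA, processed like the plantlets, and score them against its 35X calls. Downsampling checks heterozygote dropout but misses variation between libraries. If the sources also score 89 to 91%, the plantlets show no evidence of change, and I'll set each accession's pass mark from its replicates.

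If they pass, I'll suspect contamination, collapsed repeats, or a reference leaf from a close relative, easily picked among tangled vines. The best hit can't exclude an unsampled relative. Periclinal chimeras are less likely, since nodal culture usually preserves layers and a 10% gap is large for somatic mutation. I'll compare the eight plantlets with each other, then pool them to about 24X and inspect the discordant sites. Extra source alleles at low fractions suggest contamination if another accession carries them, or chimerism if private. Clustered mismatches with odd depth suggest mapping trouble to mask. Clean differences throughout mean another clone.

If that doesn't settle it, I'll resequence leaves from separate vines traced to each tuber, plus roots to sample the inner layer. I'd only reinitiate if the verified source really differs, keeping the old lines under separate identifiers.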